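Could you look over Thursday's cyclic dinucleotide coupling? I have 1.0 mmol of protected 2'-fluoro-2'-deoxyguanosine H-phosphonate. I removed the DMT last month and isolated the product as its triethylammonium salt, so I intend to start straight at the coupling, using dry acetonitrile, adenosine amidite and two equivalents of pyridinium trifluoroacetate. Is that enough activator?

What catches my eye is that you isolated the triethylammonium salt after detritylation. That form may scarcely enter acetonitrile, and raising the activator charge won't cure a slurry. Put it through dichloroacetic acid and pyridine anyway, assuming its protecting groups allow.

1. Dissolve it in 12 mL dichloromethane. Add 180 µL water and 12 mL of 6% dichloroacetic acid in dichloromethane, and give it 10 minutes.
2. Add 18 mmol pyridine, concentrate, and strip from anhydrous acetonitrile three times. Carry everything forward unwashed, as the pyridinium salt probably does the activating.
3. Make sure it dissolves in 2.5 mL dry acetonitrile before you use any amidite.
4. Add 1.3 mmol amidite in about 7.5 mL acetonitrile and stir for 10 minutes at room temperature. Leave out your trifluoroacetate.
5. Look for the triester near 140 ppm by phosphorus NMR, then oxidize for 30 minutes with 3 mmol tert-butyl hydroperoxide.

This advice rests on narrow experience. If a pinch of your salt readily makes a 0.1 M solution, test your route alongside mine.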